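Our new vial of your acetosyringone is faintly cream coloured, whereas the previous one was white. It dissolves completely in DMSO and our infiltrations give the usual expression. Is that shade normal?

Yes, that is normal. Acetosyringone ranges from white to cream or light tan, and small differences between lots are common. Since yours dissolves completely and gives the usual expression, carry on using it at the same concentration.

Keep the powder tightly closed, dry and away from light, and store DMSO stocks in small aliquots at minus 20 °C. It would only be worth contacting us with the lot number if it darkens markedly, stops dissolving or gives lower expression.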